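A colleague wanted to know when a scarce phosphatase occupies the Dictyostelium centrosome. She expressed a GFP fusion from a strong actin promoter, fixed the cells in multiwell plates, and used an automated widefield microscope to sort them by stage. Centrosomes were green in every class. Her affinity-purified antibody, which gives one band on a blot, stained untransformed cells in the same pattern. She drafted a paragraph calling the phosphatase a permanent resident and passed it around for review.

Tag the endogenous gene and film living cells before making this claim. Insert codon-optimized mNeonGreen in place of the stop codon, give the fusion no added promoter, and confirm replacement by genomic PCR. If it is dim, use tandem mNeonGreen and leave expression alone.

The two plate assays can err in the same direction. Surplus fusion can occupy centrosomes at the wrong stages, while the antibody may also recognize a permanent coiled-coil protein of similar size, hidden within that one band. Their agreement therefore validates neither, however many wells are scanned. Cross-reaction is only a possibility, which staining null or depleted cells would test.

Check that the new line matches its parent in growth, development and mitotic duration. Coexpress red tubulin, collect spinning-disk stacks every 15 seconds, and score arrival and departure against microtubule breakdown, anaphase and cytokinesis. If a healthy line contradicts the plates, favor it, describing dark stages as "not detectable." For now, the draft should report both observations and leave native timing open.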